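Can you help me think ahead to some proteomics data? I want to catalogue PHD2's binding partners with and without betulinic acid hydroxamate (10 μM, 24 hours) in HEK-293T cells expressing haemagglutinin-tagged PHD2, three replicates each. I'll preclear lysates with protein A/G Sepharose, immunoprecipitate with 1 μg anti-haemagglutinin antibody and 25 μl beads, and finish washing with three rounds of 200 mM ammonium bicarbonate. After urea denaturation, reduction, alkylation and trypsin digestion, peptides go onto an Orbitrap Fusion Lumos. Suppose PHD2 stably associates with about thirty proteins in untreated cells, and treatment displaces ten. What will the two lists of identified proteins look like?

Let's start with what the instrument sees, which is peptides from anything left on the beads. It cannot tell whether a protein was holding PHD2, the antibody or the Sepharose. If we imagine that PHD2 had no partners at all, we would still find antibody, protein A/G, keratins, tubulins, chaperones, ribosomal proteins and many RNA-binding proteins.

Could our cleanup make that background negligible? Preclearing removes some bead binders, but it does not exhaust abundant proteins or remove those that bind the antibody. Ammonium bicarbonate washes clear detergent without being very stringent. If we start with roughly a milligram of lysate and retain just 0.01%, we have 100 ng of background, ample for a Lumos to identify hundreds of proteins. Background would need to fall well below thirty proteins for the lists to approximate the real partners, and much of it will recur in all three replicates.

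We might hope that it cancels between conditions, but weak peptides are sampled inconsistently, and a day with a hydroxamate that may activate hypoxia signalling can change which proteins are available to stick. Meanwhile, a partner displaced by 90% may still be identified. Presence or absence can therefore both invent losses and hide real ones.

So we should expect two long, heavily overlapping lists, roughly several hundred to over a thousand proteins each, instead of thirty and twenty. PHD2 will be prominent, its real partners will be a small minority, and dozens or more proteins may appear unique to either list, obscuring the ten displaced. We need parallel anti-haemagglutinin pulldowns from cells lacking tagged PHD2, both with and without compound. We can then define partners by quantitative enrichment over those controls, and displacement by reduced intensity relative to recovered PHD2, checking input lysates for changes in abundance.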